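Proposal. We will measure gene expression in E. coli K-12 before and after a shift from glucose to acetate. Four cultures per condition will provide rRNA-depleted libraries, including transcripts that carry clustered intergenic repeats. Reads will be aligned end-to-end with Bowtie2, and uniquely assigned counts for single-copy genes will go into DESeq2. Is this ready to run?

Review. Depleted libraries containing closely spaced repeats bring a known alignment error to mind. Software can improve an imperfect match by dividing a read between neighbouring copies. STAR and HISAT2 invent introns this way, often with convincing motifs and replicate support, which is why their junctions need screening for flank similarity and copy number.

That error requires an aligner that can skip a stretch of reference and call it an intron. Bowtie2 has no spliced alignment mode. It permits ordinary insertions and deletions, but it will report no splice junctions, and your analysis uses none.

There is therefore nothing for a junction screen to remove. Align as proposed, count reads over the single-copy genes, and compare the two conditions in DESeq2. The plan is ready.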